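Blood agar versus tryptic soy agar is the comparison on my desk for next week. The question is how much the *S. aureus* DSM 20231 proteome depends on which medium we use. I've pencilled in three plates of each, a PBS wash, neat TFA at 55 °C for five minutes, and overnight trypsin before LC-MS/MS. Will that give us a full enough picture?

No, the TFA has to go. On colonies of this strain, I'd be settling for about a third of the peptides I could identify by bead-beating. Dead cells and a plausible protein yield would only reassure me falsely.

Instead, I'll mill the washed cells in unheated, buffered 8 M urea with 0.1 mm silica beads, using 6.5 m/s for three 45-second spells and 90-second rests. The cleared extracts can then go into SP3 digestion. I'm changing the plan for both media now.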